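How can cells digest a lipid briskly, yet contain little of the product? When they are given fluorescent sulfatide, they export most of its labelled fragments. Extracting the cells without their medium therefore makes digestion look slow. In general, a low reading may describe what the experimenter kept more than what the cells made.

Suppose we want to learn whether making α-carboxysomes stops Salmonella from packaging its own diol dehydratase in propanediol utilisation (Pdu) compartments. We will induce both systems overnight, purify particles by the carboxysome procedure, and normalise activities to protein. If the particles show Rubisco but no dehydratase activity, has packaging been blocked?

This inference also rests on a retained fraction, from which a whole class of product may be missing. The purified particles stand where the extracted cells did, and dehydratase where the exported fragments did, although its route of loss is unknown. The carboxysome procedure gives this very result when cells are packaging both enzymes, so we could report a blockade that does not exist.

Although alike in size, the two compartments each require their own purification. Halve the culture before lysis and run both methods without modification: sonication and a 10–50% sucrose gradient for carboxysomes, and detergent-lysozyme lysis with differential centrifugation for Pdu particles. Measure both activities in both products. Judge interference by comparing the Pdu preparation with one from a Pdu-only strain, and trace any missing enzyme through the lysate and discarded fractions.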